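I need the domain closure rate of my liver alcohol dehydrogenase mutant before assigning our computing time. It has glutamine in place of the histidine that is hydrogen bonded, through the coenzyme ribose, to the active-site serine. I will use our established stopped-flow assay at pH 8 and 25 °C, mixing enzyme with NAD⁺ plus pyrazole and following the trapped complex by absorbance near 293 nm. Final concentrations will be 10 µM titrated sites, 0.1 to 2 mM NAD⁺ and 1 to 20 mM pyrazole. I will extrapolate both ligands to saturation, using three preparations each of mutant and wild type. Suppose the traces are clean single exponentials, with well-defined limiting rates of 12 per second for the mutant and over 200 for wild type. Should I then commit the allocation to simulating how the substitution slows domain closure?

My absorbance signal appears when pyrazole forms a bond to the nicotinamide ring of bound NAD⁺. Before that can happen, the coenzyme must bind, the domains must close, pyrazole must replace water on the zinc, and a proton must leave. A limiting rate of 12 per second tells me that something in this sequence is slow, and I need grounds for assigning it to closure.

Weaker ligand binding is an unlikely explanation, because well-defined limits at saturation remove the dependence on how quickly either ligand arrives. Even my lowest NAD⁺ concentration is ten times the site concentration, so depletion is minor. Inactive enzyme would mainly reduce the amplitude, and three preparations make a bad batch implausible. Wild type may be fast enough to lose some signal in the dead time, but that could hardly manufacture a difference of more than sixteenfold. I would trust the slowdown.

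The proton is another matter. The histidine I replaced is the outer end of the relay that carries protons from the zinc ligand, through the serine and ribose, to solvent. Glutamine can preserve a hydrogen bond but cannot accept and release a proton as histidine does. With the relay intact, proton loss can be fast enough for trapping to report closure. My mutation attacks that very assumption. The domains could close at their normal speed and then wait for deprotonation, giving clean single exponentials at 12 per second however much ligand I added. I would then spend the allocation searching for a conformational barrier that had never changed.

Closure could still be slower, since this residue contacts the coenzyme and proton release may be coupled to the motion. I think impaired proton transfer is more likely, but these traces cannot separate the two. I will hold the allocation and first repeat the limiting-rate measurement across pH, where a steep rise toward wild-type rates in alkali would implicate deprotonation. For now, I will record 12 per second as the rate of trapped complex formation and only a lower bound on closure.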